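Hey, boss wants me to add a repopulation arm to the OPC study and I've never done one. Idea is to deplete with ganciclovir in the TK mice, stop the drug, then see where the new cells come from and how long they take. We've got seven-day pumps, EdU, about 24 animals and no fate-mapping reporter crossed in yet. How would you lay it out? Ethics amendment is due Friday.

I'd run a four-point time course and promise timing and spatial pattern in the amendment. EdU shows which cells divide, but proving their origin needs fate mapping.

Infuse for seven days at your established dose, then remove the pump and seal the tubing, because pumps can deliver beyond their nominal duration. Call that day 0 and allocate the mice, balanced by sex and litter:

- Take four ganciclovir-treated TK mice at each of days 0, 3, 7 and 21. Day 0 is essential, since later recovery could otherwise just be poor depletion.
- Take three ganciclovir-treated wild-type littermates at each of days 0 and 21 to control for surgery and drug toxicity.
- Keep two TK mice for pump failures.

Four per group will only resolve large changes. If depletion is untested in your hands, run day 0 first and look for at least 80% loss before committing the rest.

With ventricular infusion, plan for very few local survivors. Few OPCs divide at rest, but they divide to replace lost neighbours and so become vulnerable too. High doses can nearly clear the rat hippocampus in two days. This varies between labs and may not hold in your mice, so check day 0 counts in each hemisphere.

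Give EdU at 50 mg/kg intraperitoneally two hours before perfusion for days 0, 3 and 7 to locate dividing cells. For the day 21 groups, inject daily on days 2 to 6 instead, then chase to see what those cells become.

Count PDGFRα/Olig2 double-positive cells, since NG2 also labels pericytes and some macrophages after injury. Add Ki67 for ongoing division, ASPA for mature oligodendrocytes, Iba1 for inflammation and NeuN for secondary neuronal loss. Bin counts by distance from the ventricle and the depletion border, excluding the cannula track.

An advancing front suggests neighbouring OPCs, scattered clusters suggest local survivors, and spread from the ventricle suggests the subventricular zone. To confirm this later, use Pdgfra-CreER or Nestin-CreER with a reporter, finishing tamoxifen a few weeks before ablation. If breeding is too slow, label the subventricular zone beforehand with a GFP lentivirus.

For Friday, include pump removal surgery, analgesia, both EdU schedules and humane endpoints. Request survival to six weeks, extra animals and optional tamoxifen or virus now, to save a second amendment.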